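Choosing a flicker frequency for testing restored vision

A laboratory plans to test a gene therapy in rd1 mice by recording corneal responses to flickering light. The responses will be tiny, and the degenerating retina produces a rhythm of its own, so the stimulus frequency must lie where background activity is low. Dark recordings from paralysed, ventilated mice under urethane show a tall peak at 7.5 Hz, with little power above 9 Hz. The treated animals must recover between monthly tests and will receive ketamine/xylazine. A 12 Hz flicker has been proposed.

Measure the background again under ketamine/xylazine before choosing the stimulus. Urethane slows the rd1 rhythm to about 7-8 Hz and narrows it to roughly 1 Hz. Under ketamine/xylazine, expect a peak at 10-15 Hz that is about 5 Hz wide, consistent in frequency with isolated retina. The proposed flicker would fall inside it, and spontaneous activity could pass for restored vision.

1. Induce with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Anaesthesia lasts about an hour, so give 10% ketamine doses before then. Omit diazepam, which nearly abolishes the rhythm, and avoid isoflurane and barbiturates, which also enhance GABA-A signalling.
2. Let the mice breathe spontaneously, since breathing artefacts at 1-3 Hz lie well below the rd1 peak. Paralysis is unnecessary here, and it does not explain the slow pilot rhythm.
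3. Fix the head, tape back the whiskers and record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz.
4. Filter five-second epochs at 1-45 Hz, discard those with artefacts and average the spectra for each eye.
5. Fit log power as an aperiodic background plus Gaussian peaks. The Gaussian mean is the centre, and its full width at half maximum is 2.355 standard deviations.
6. Verify that healthy controls lack the peak and that it follows neither breathing nor heartbeat.
7. Define the band to avoid by taking the median centre across mice and widening the median width to cover the spread of centres. Expect a band at least 5 Hz wide around 11-13 Hz.
8. Choose a flicker frequency well outside that band, and confirm that the dark spectrum is quiet there.

Leave the urethane recordings out of this calculation. The anaesthetic effect is large, but the direct evidence is limited and does not cover awake animals, so include a dark recording in every test session to check the choice.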